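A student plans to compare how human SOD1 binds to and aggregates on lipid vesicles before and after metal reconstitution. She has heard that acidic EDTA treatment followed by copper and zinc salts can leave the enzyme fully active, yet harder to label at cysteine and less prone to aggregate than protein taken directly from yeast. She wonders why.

1. Why does labeling fall?

Most of it disappears, probably through cysteine oxidation. Activity and metal assays do not measure thiols.

2. Does that explain the reported resistance?

That link has not been shown. Fuller metal occupancy could also be responsible.

3. What should she do?

She should compare maleimide-PEG labeling across preparations, then strip any resistant sample again, verify metal removal, relabel and retest on identical vesicles. Returning aggregation implicates metals, though only in modified protein if labeling stays low. If only her original apo control aggregates, she should use unstripped protein and state its occupancy.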